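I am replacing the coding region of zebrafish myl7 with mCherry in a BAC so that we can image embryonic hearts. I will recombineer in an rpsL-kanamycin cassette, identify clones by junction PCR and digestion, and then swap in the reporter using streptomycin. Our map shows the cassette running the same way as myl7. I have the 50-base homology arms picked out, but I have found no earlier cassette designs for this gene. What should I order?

Most people would order one primer pair matching that map, since the cassette has its own promoter and is later removed. Order two pairs instead. The intermediate must propagate in E. coli, and cassette direction can decide whether it does. At human transthyretin, the opposite orientation gives stable intermediates where the gene's direction fails. That evidence covers one locus, so test both at myl7.

Call the 50 sense-strand bases before the start codon U and the 50 after the stop codon D. Read the cassette from promoter to kanamycin end. For the opposite orientation, the forward primer, written 5′ to 3′, is U plus the reverse complement of the cassette's last 24 bases. The reverse primer is the reverse complement of D plus its first 24 bases. Exchange the cassette-binding segments for the other pair.

Screen both junctions, digest the positives, and retransform a fresh streptomycin-resistant host, selecting for backbone and cassette. Continue with whichever version keeps its digest pattern and streptomycin sensitivity after regrowth. Insert mCherry in the gene's direction either way.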